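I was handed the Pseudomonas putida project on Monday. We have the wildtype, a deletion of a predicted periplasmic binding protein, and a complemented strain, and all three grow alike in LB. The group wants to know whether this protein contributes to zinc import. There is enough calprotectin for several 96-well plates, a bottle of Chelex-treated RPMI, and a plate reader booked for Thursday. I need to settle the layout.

My first impulse is to keep all the trace metals low, but calprotectin takes manganese along with zinc. A working zinc importer cannot cure manganese starvation, so wildtype could sink to the mutant's level. My main series therefore gets 25 µM manganese and no added zinc.

1. I will supplement the RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, plus enough MnCl₂ for 25 µM in the finished wells.

2. I need manganese left over at the top dose. Each heterodimer binds one ion, and 400 µg/mL divided by 24 is about 17 µM, leaving around 8 µM.

3. Each well gets 80 µL of medium and 20 µL of calprotectin in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. The resulting 0.7 mM calcium supports tight binding. Final doses will span 0–400 µg/mL.

4. I will dilute overnight cultures 1:20 into unsupplemented Chelex-treated RPMI, incubate for an hour, and inoculate at 1:50.

5. Companion series get neither metal, 25 µM zinc alone, or both. I am looking for a mutant that lags with manganese alone and catches up with zinc. Rescue alone would not persuade me, because surplus zinc also occupies calprotectin's manganese site.

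6. After viewing the raw curves, I will divide growth at 10–12 hours by that of the same strain and medium without protein. Only converged fits get an IC50. I will add minimal zinc only if a strain cannot grow in the manganese medium without calprotectin.

7. Confirmation will use LB with 10–25 µM TPEN, zinc rescue and the complemented strain.

This design rests on one mutant of another species, and experience elsewhere is mixed. Thursday's plate will therefore check doses, timing, manganese tolerance and whether manganese really widens the gap.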